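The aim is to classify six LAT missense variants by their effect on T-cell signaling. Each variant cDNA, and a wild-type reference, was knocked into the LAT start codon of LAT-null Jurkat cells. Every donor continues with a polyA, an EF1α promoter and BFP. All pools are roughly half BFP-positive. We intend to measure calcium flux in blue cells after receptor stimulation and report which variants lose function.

Classification will wait until the wild-type donor is shown to make LAT. BFP has its own promoter, which may silence the upstream cDNA despite the polyA. Blue cells could then lack LAT in every pool, making harmless variants appear inactive. Evidence for this effect comes from few constructs, so we will test it here.

First, we will stain LAT in the wild-type knock-in, parental Jurkat, unedited null and donor-only cells. We will divide the background-corrected LAT-positive fraction by the BFP-positive fraction. Proceeding requires a ratio near one and intensity close to parental cells.

If the ratio is low, we will assess integration by ddPCR with one primer outside the homology arm. Frequent correct integration without protein will trigger rebuilding of all seven donors as stopless cDNA-P2A-BFP, with no internal promoter, followed by the same check.

Once the reference passes and restores calcium flux, we will express each variant's response in blue cells relative to it. We will also stain each variant, to distinguish reduced protein abundance from defective signaling.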